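Dear student,

Whenever we tidy a sample, we risk removing more of the target from some groups than from others. What remains can be measured very precisely and still mislead.

Consider software that separates a genome into its two parental copies. One program keeps only the stretch of each alternative sequence that aligns to the main assembly. The trimmed ends probably hold structural differences, so the copies appear too alike and genes seem to be missing.

Or consider identifying food bacteria by sequencing the gene gyrB. In some species the primers mostly amplify its relative, parE. Deleting those reads as off-target makes those species look scarce, while others lose nothing. In both cases, the rule for discarding is tied to the difference being studied.

This brings me to your proposal.

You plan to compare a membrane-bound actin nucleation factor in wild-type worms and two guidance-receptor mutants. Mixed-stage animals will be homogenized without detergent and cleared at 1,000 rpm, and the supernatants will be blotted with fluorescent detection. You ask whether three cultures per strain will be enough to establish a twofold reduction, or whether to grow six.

Your spin is the discarding rule, and the pellet corresponds to the trimmed ends and deleted reads. What it takes depends on attachment, which a receptor mutation may change. Even that slow spin can halve a mutant's supernatant signal while its total holds steady. Six cultures would only make you more confident of a false reduction.

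Unlike deleted reads, a discarded pellet cannot be recovered from a file, so start with three independent cultures and keep everything. From each, boil animals in SDS buffer for an uncleared total. Spin a matched homogenate, resuspend the pellet to the supernatant's volume, and load equal volumes. Check that the two signals sum to roughly the equivalent input, and calculate the pelleted share separately for all three strains. Then decide on further replicates from the variation in the uncleared totals.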